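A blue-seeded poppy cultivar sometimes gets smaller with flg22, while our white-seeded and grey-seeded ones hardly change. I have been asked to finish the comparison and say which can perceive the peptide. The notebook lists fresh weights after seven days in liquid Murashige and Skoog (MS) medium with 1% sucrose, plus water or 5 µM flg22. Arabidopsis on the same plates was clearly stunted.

I cannot blame genotype yet, because 1% sucrose can conceal inhibition in poppy. Arabidopsis responds despite sugar, so its stunting only verifies the peptide. I will rerun all three cultivars at 0% and 1% sucrose, with and without flg22, matching MS strength and medium replacement because sugar's role is not fully established. Within each cultivar, medium and repeat, inhibition is 100 × (1 − mean treated weight / mean mock weight). Without sucrose, responders should be roughly a quarter lighter. If the cultivar differences vanish there, I will report them as medium-dependent.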